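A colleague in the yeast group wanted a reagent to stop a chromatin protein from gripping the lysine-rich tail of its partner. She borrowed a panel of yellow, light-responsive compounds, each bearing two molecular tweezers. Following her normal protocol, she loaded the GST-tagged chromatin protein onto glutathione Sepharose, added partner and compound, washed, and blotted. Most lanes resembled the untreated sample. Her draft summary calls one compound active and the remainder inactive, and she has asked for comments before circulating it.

A pull-down reports competition only if the competitor leaves the resin alone, and linked tweezers often do not. Adsorption can remove compound or anchor prey, so the label "inactive" is premature.

She should retest the panel in solution, mixing fluorescent tail peptide with a fixed 20 µM of each compound before introducing the chromatin protein, since an established tight complex may not come apart. She should then titrate that protein without diluting peptide or compound and fit the anisotropy curves. The fold rise in apparent KD over solvent identifies the inhibitors.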